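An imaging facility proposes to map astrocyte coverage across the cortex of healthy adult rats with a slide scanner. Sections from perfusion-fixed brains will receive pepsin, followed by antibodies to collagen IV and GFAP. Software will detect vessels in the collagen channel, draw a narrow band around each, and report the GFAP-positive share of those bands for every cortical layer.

Start with the bands that would surround all vessels. Let f be the fraction of their area belonging to undetected segments, U the coverage there, and D the coverage elsewhere. Then:

Overall coverage = (1 − f)D + fU.

The software reports D, so its error is f(D − U). Scanning more tissue does not shrink this term.

We cannot set f to zero, because in perfusion-fixed adult rat cortex, GFAP-rich segments very often have weak or absent collagen IV staining after pepsin. Nor can we assign the error a sign, since gaps lacking GFAP are easily overlooked.

The procedure must therefore reveal the omitted segments. Stain spare sections for both targets plus an endothelial marker that survives retrieval unbroken. In confocal z-stacks, compare the collagen-negative fractions of GFAP-rich and GFAP-poor segments, matching depth and caliber.

If gaps emerge, try another detection channel first. In mice, a cold-perfused fluorescent dextran–acrylamide cast marks nearly all vessel area and spares GFAP staining, whereas tomato lectin can miss roughly two-fifths and fluorescent gelatin reduces GFAP-positive area. Confirm continuity and GFAP preservation in these rats, then start the batch scan.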